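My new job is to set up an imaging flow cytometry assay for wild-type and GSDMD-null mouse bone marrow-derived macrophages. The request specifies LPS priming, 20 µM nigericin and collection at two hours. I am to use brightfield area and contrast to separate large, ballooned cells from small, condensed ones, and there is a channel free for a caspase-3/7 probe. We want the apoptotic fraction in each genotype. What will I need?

Each event is a snapshot of one cell, whose outline depends on the stimulus and the time elapsed. Nigericin can swell GSDMD-null cells that contain active apoptotic caspases, so my area gate would group them with pyroptotic cells. A probe-positive gate won't separate them, because pyroptosis lights the probe too.

I therefore want 5 mM ATP, which shrinks the null cells. Since labs disagree on this, I'll run nigericin beside it. I also need LPS-only samples and ATP with an NLRP3 inhibitor, as ATP can shrink cells independently of NLRP3.

I'll prime for three hours with 100 ng/mL LPS, with probe and 0.1 µg/mL propidium iodide present for the last two. Apoptotic cells eventually burst, so I'll sample repeatedly from stimulation through several hours. A probe curve that rises before permeability will count as corroboration.

Nigericin stays if it gives shrinkage with clearly earlier probe signal. If probe-positive null cells instead shrink only with ATP, and the inhibitor blocks lasting fragmentation, I'll build the gates on ATP and report ATP-specific fractions.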